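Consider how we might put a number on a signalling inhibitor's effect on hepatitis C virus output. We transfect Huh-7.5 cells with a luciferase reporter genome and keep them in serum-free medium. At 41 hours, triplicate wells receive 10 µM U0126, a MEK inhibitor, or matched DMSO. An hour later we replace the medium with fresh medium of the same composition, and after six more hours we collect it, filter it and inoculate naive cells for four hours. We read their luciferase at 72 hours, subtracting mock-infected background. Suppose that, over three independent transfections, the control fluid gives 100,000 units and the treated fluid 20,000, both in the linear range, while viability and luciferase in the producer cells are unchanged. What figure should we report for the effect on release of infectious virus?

The treated fluid gives 20,000/100,000, or 0.20 of the control signal. Unchanged viability and producer luciferase argue against cell loss, reduced replication or direct inhibition of the reporter.

The replacement medium still contains U0126, however, and filtration will not remove it, so the naive cells meet up to 10 µM for four hours. Could this mimic reduced output by blocking entry? Growth factor signalling does contribute to HCV entry, but explaining the whole result would require a fivefold block from a brief exposure without pretreatment. U0126 is reversible, bound virus can continue entering after its removal, and 68 hours pass before the reading. A modest contribution is more plausible, and even a 20% entry block would only move the inferred reduction from 80% to 75%. Adding U0126 to control fluid just before inoculation would measure any such contribution.

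The figure to report is an 80% reduction, or fivefold, in infectious virus output over the six-hour collection in serum-free medium, with the spread calculated across the three transfections. No correction for replication is needed. This figure describes released infectivity and does not distinguish fewer particles from less infectious ones.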